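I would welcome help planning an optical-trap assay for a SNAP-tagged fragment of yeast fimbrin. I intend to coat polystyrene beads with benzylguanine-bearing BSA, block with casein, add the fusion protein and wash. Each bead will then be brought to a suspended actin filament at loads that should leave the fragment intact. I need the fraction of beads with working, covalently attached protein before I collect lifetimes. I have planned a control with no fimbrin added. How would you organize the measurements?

The most useful addition is a batch with no benzylguanine that still receives the complete fimbrin fusion. Your present control shows whether the blocked surface sticks to actin. It cannot reveal active protein adsorbed to that surface, and neither could SNAP-tag alone.

With a HaloTag ezrin fusion on BSA-coated silica, beads can bind actin once despite lacking the coupling ligand. That is an incidental observation with no established cause or rate. For fimbrin on polystyrene it is a risk to check, since covalent chemistry does not prevent adsorption.

1. Coat two batches in parallel, one with benzylguanine-bearing BSA and one with the same amount of control BSA.

2. Block both, incubate both with the full fusion, and wash them identically. Keep your no-fimbrin beads as a separate surface check.

3. Scan about 50 to 100 beads from each batch before rejecting any, and log the events for each bead.

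4. Find the usual interval between events on beads that repeat. After any first event, test for about ten times that interval, because a well-anchored molecule can also bind only once in a short scan.

5. Tabulate beads with zero, one and several events. Give your results both with and without the single-event group.

Then let the comparison set your scoring. If ligand-free beads bind repeatedly, repetition cannot identify anchored protein, so try better washes or blocking first. If single events are common but confined to coupled beads, investigate slow rebinding or pulling damage before discarding them. If ligand-free beads are silent and coupled single-event beads are rare, count as usual and report an upper bound on background.

Requiring repeat binding is a practical rule whose benefit to counts and lifetimes is unproven. If ligand-free beads bind once while coupled beads rebind readily, use it, and call a bead active only after its second event.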